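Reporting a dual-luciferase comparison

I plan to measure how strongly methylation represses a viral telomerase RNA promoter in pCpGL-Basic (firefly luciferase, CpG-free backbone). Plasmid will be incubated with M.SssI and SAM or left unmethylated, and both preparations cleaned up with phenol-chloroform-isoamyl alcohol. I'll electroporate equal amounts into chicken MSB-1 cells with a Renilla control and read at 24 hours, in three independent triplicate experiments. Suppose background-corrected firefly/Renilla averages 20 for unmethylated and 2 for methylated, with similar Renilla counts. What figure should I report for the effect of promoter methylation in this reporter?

The ratio is 2/20, so methylated plasmid gives a tenth of the activity. If that turned out to be misleading despite good controls, where would I look?

I'd first look at what Renilla cannot see. It sits on a separate plasmid, so similar counts show comparable electroporation and cell health, but say little about the condition of the firefly DNA. Could the M.SssI incubation have damaged that DNA or hindered its uptake? To explain this result, it would have to disable about 90% of the template. Ordinary incubation with purified enzyme might cause some nicking or relaxation, but is very unlikely to cause losses on that scale. Both preparations undergo the same extraction, which removes the enzyme, equal amounts are delivered, and methyl groups leave the DNA's charge unchanged. I don't see a credible tenfold artefact there.

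Next I'd ask whether methylation outside the promoter is responsible. M.SssI methylates any CpG, so this would matter in a conventional vector. In pCpGL, however, the backbone and luciferase coding sequence lack CpGs, which confines methylation to the insert.

Finally, methylation could be incomplete because SAM decays during incubation. That would understate repression, but with 10% of activity remaining, no more than about a tenth of the plasmid can have escaped and stayed fully active. Protection from HpaII digestion, if the insert has sites, would check this easily, and an uncut lane would reveal gross damage.

I would report that CpG methylation of the promoter reduced normalized reporter activity by 90%, or tenfold, to 10% of the unmethylated level, in MSB-1 cells at 24 hours. I'd give the variation across the three independent experiments and describe the treatment as in vitro M.SssI methylation of the promoter insert.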